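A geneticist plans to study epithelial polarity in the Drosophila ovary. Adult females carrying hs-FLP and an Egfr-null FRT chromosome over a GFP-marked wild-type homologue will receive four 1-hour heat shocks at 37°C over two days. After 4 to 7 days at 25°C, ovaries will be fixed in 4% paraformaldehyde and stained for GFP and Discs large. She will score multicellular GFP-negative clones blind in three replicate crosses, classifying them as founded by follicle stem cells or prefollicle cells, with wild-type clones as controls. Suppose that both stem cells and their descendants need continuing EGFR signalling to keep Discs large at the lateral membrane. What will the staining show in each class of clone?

FLP removes the functional Egfr gene from a daughter cell but leaves its inherited receptor and mRNA, so a young prefollicle clone could look normal while still signalling. To produce a false difference between your classes, that supply would have to last at least four days. Transient clones still present by then will mostly have been founded early and divided several times. Roughly four to six divisions would dilute the receptor 16- to 64-fold, even before degradation. Your marker helps too, since cells only score as negative once their inherited GFP has faded. Residual receptor might spare an occasional small clone, but is unlikely to protect the whole class.

Heat shock also stresses the ovary, and fixation can alter how sharply Discs large appears at membranes. However, the flies have days to recover, and 4% paraformaldehyde normally preserves this staining well. Either artefact would have to spare both the wild-type clones and the adjacent GFP-positive cells to mislead you, which is unlikely.

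Given a continuing requirement, expect lateral Discs large to be reduced, diffuse or absent in both stem-cell-founded and prefollicle-founded Egfr-null clones, with normal lateral staining in control clones and surrounding GFP-positive epithelium. Stem cell clones should show the defect from the germarium outward, while prefollicle clones should appear as isolated defective patches in older egg chambers. Collect plenty of ovaries at days four and five, because many transient clones will have left the ovariole by day seven.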